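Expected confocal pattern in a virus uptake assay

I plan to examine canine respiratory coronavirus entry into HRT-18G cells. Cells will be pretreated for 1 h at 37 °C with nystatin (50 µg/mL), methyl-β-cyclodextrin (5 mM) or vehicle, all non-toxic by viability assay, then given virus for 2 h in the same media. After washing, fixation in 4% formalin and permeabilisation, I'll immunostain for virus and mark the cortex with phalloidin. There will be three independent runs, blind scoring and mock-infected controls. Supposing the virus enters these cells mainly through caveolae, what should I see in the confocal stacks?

Caveolae need membrane cholesterol. Nystatin binds it and methyl-β-cyclodextrin extracts it, so both should impair caveolar uptake while largely leaving virus able to attach. Two hours at 37 °C is enough for untreated cells to internalise virus, but too early for much new viral protein, so the staining will mainly represent incoming particles.

These drugs also disturb other cholesterol-dependent processes, which would matter if you used inhibition alone to identify the route. Here caveolar entry is the premise, and those extra effects would generally reduce uptake further, leaving the prediction unchanged.

In vehicle-treated cells, you should see many viral puncta in the cytoplasm, inside the phalloidin-marked cortex, with some remaining at the surface. With either drug, you should see markedly fewer internal puncta, and most of the remaining signal should sit on or just outside the cortex, which is clearest in orthogonal views. A few particles will still enter because inhibition is incomplete or minor routes remain. Mock-infected cells should show only background staining.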